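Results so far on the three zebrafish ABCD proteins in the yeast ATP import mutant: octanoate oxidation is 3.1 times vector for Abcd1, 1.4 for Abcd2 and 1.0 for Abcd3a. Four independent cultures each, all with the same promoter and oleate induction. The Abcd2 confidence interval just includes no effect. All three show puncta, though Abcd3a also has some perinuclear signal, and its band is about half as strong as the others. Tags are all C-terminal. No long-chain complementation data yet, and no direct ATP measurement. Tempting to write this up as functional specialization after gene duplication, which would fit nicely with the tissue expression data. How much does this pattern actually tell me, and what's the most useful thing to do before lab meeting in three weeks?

It shows that Abcd1 improves octanoate oxidation, but doesn't yet establish ATP transport or specialization. Oleate induction alone could give this pattern: oleoyl-CoA is a better substrate for human ABCD2 and ABCD3 than for ABCD1, and appears to compete with ATP, masking their rescue. Abcd3a's negative could also reflect lower expression, partial ER retention or the tag. These paralogues also long predate the teleost duplication, so frame the evolution carefully.

First test whether that masking applies to your zebrafish proteins. Repeat all three against vector on 2% ethanol without oleate or Tween 80, alongside oleate cultures, using eight fresh cultures each for Abcd2 and vector. Check expression on ethanol (the CTA1 promoter works). Rescue there would argue against an Abcd1-specific function.

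Meanwhile, transform pxa1Δ pxa2Δ with tagged and untagged versions, then measure oleate and C22:0 oxidation alongside vector, wild type and human ABCD1. If the same Abcd3a construct rescues there but fails on octanoate even after ethanol growth, you have a credible functional difference. If it fails both, work on expression and targeting.

For lab meeting, call it differential rescue on oleate, with peroxisomal ATP measurements to follow.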